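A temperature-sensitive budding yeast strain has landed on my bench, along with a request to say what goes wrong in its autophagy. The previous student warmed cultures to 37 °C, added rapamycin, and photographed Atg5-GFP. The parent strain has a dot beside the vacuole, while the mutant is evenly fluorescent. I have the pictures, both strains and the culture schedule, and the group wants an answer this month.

So far I can claim only that detectable dots are lost. A dot needs many molecules in one place, and Atg5 dispersed over small stalled membranes would look soluble even if more of it were bound.

I'll reproduce the warming and rapamycin schedule, include uninduced cultures, lyse cold without detergent, clear debris, and ultracentrifuge. Then I'll blot total, supernatant and pellet for Atg12–Atg5 and Atg18. Dpm1 can mark membranes and Pgk1 cytosol. My key number is the mutant pellet's target/Dpm1 ratio divided by the parent's. Separately, I'll resolve Atg8–PE on a 13% gel with 6 M urea, sampling early and identifying the band against an atg5 deletion.

If pellet signals drop while totals hold, recruitment or retention is the likely problem. If they hold or rise while Atg8–PE drops, I'll place the block after association and at or before lipidation. If neither drops, I'll suspect assembly.

I'm borrowing this approach from plant roots, so my markers must confirm clean separation. Heat could also make proteins aggregate and pellet, which I'll test by flotation.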